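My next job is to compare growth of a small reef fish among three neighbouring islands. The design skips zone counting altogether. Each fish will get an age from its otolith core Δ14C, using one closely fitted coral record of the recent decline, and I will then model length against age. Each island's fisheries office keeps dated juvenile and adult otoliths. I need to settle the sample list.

With no counts, everything rests on that coral. Its close fit cannot tell me whether it lies above an island's fish. Wherever it does, I would get ages too low and growth too fast, and I cannot infer the direction from a map.

I need 8 to 10 age-0 otoliths and adult edges per island, spread over the birth years and dated to mid-formation. Their mean residual and its confidence limits, divided by the absolute slope, give the error in years. I will keep the coral where that stays within about a year without trending, and try a local series elsewhere.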